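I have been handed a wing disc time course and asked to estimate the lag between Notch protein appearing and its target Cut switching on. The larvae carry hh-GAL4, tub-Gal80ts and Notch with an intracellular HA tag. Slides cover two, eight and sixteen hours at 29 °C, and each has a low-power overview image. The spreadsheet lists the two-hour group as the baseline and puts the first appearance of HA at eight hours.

My whole estimate depends on that first appearance, and I doubt it. Two hours without Gal80ts repression can be enough to make tagged Notch detectable in isolated cells, which an overview could easily hide. Starting the clock at eight hours might cut about six hours off the lag.

I will put the two-hour slides back under a high-power objective and take full-height stacks across the posterior compartment, with the anterior as background. I am looking for lone cells with puncta around the nucleus. Those should be endoplasmic reticulum, so I must not read them as endocytosed, active receptor. I will check with Calnexin on fresh discs and use unshifted larvae as the baseline.

If those cells are there, I can also time the intermediate steps by pulsing for two hours and chasing at 18 °C. I expect Golgi at roughly one hour, apical membrane at two, and endosomes and nucleus at four, subject to marker checks. Nuclear HA would suggest cleavage, although Cut might remain undetectable. I cannot transfer those cold timings to the series kept at 29 °C.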